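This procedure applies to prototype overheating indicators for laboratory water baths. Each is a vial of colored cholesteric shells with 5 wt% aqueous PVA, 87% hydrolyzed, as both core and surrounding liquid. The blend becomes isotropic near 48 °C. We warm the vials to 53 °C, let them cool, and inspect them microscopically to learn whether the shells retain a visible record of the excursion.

Approving an indicator because it looks intact while hot would overlook shells bursting within seconds of cooling back into the cholesteric phase.

1. Replace the 87% grade in both liquids with 5 wt% PVA of at least 98% hydrolysis, because these indicators must survive that return.
2. Read the irregular fan texture left after cooling. Do not rely on focal conics appearing before clearing, since high hydrolysis mostly or wholly eliminates that anchoring switch.
3. Compare shell counts before heating and after cooling, because the evidence is qualitative and your blend may behave differently.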